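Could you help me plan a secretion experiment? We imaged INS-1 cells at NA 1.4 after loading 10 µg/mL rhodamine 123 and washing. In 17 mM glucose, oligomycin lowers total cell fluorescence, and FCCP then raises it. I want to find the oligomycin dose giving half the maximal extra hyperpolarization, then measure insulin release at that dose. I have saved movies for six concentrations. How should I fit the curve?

First establish that there is extra hyperpolarization to fit. Oligomycin can reduce the mitochondria's own emission, which dominates your totals, so your curve might describe only dimming.

1. Spatially high-pass filter each movie and make its maximum projection over time.
2. Mark nuclear zones that remain free of mitochondria.
3. Divide their unfiltered, background-subtracted intensity by baseline. This follows cytosolic dye, so expect an FCCP rise.
4. Compare it with filtered mitochondrial intensity at every dose.

If mitochondria dim but nuclei don't, these data cannot set your dose. If nuclei dim too, quantify the response with calibrated, nonquenching TMRM.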